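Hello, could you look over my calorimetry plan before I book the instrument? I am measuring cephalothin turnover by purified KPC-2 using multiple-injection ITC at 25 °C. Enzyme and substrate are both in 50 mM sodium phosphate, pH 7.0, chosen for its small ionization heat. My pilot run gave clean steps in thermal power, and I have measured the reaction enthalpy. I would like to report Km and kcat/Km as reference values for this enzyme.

A quick fit would overstate Km and understate kcat/Km severalfold. Phosphate competes for KPC-2 (Ki about 7 mM) however you detect turnover, multiplying Km by 1 + [phosphate]/Ki while the curve stays hyperbolic.

Dialyze the enzyme into 10 mM HEPES with 150 mM NaCl, pH 7.0, and dissolve the substrate in the dialysate. Remeasure the reaction enthalpy, since it depends on the buffer. Then run titrations at 10, 30 and 100 mM buffer, equalizing ionic strength with NaCl. If Km climbs while kcat holds, the buffer is competing, so work well below its Ki.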